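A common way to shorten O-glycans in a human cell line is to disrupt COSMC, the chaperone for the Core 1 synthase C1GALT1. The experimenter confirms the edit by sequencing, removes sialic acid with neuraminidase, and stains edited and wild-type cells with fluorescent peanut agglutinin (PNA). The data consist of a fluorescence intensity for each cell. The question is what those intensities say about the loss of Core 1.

Write each population's intensity as background, B, plus binding to Core 1. Wild type gives W = B + S, and the knockout gives K = B + rS, where r is the share of specific binding retained. Subtracting B and dividing yields r = (K − B) / (W − B).

Everything now depends on B. Calling the knockout's signal background sets B = K, which forces r to zero by assumption. Frameshifts cannot justify that, because the presumed pseudogene COSMC2 appears to keep a little C1GALT1 working without COSMC.

An independent B must include unrelated lectin binding while excluding Core 1. Omitting the lectin misses that binding, and competing sugar can block both kinds. A C1GALT1 knockout of the same line meets both requirements.

Measure all three populations at identical settings sensitive enough for weak signal. If r is reproducibly positive, with no bright subpopulation explaining it, Core 1 probably remains. The ratio describes lectin binding rather than glycan abundance. Evidence for COSMC2's role is limited, so test whether additionally deleting it brings K down to B.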